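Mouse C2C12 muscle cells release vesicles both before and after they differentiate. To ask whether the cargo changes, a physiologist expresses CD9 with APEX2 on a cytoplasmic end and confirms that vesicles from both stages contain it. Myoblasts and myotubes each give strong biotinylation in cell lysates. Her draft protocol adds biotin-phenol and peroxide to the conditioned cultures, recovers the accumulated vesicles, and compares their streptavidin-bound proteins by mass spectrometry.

The telling detail is that the vesicles would still be dispersed in medium when the peroxide arrives. Under those conditions, cells can label strongly while fusion-bearing vesicles acquire no detectable biotin.

Work backwards from the data. Specific capture requires a biotin tag, and that tag is deposited only during the brief reaction. If the reaction fails, whether through dilution as suspected or through interference from cells and medium, later enrichment cannot repair it. She could end up comparing two lists of background proteins. Collection must therefore come before labelling.

1. To obtain untreated vesicles, condition each culture for about 48 hours using vesicle-depleted serum, then draw off the medium. Label the cells independently.
2. To remove cells and debris, centrifuge for 10 minutes at 300 × g and 20 minutes at 2,000 × g. Leaving out a 10,000 × g spin preserves larger vesicles.
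3. To end the dilution, ultrafilter to a tenth of the volume and pellet with precipitating polymer.
4. To tag proteins while they remain enclosed, overlay the intact pellet with 500 µM biotin-phenol for 30 minutes, then supply 1 mM H2O2 for one minute. Avoid dislodging it.
5. To stop the chemistry, quench and wash in 10 mM ascorbate, 5 mM Trolox and 10 mM azide, keeping these in the RIPA lysis buffer.
6. To verify tagging, blot about 25 µg with streptavidin-HRP beside a no-peroxide pellet sample. Proceed to streptavidin beads if the smear is clearly stronger, and check that signal moves into the eluate with little in the flow-through.

That verification matters at both stages because the approach rests on slender, qualitative HEK293 evidence. Each preparation should contain the fusion, Alix and CD81 without calnexin. Scarce fusion calls for checking pellet loss and collecting more medium.

Finally, polymer precipitates contaminants, so an unlabelled pellet needs an identical pulldown. Tagging reaches roughly 20 nm, so hits suggest shared packaging rather than direct contact.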